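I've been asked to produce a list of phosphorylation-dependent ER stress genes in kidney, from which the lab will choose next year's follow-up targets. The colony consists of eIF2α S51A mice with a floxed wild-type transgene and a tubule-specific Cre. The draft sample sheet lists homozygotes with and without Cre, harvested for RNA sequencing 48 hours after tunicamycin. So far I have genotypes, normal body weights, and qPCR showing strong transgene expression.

My list depends on the reference kidneys responding fully. Normal weights and plentiful transcript can't establish that, because the transgene may make little protein while S51A protein competes with it. If the reference is partly deficient, real targets will drop out, and those mice could die before harvest.

I'll therefore use Cre-negative heterozygous transgene carriers from the same litters as the reference, keeping rescued homozygotes separate. Before sequencing, I'll pilot both genotypes with and without Cre for 48 hours under humane endpoints, compare CHOP induction and injury, and set the harvest before any group deteriorates.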